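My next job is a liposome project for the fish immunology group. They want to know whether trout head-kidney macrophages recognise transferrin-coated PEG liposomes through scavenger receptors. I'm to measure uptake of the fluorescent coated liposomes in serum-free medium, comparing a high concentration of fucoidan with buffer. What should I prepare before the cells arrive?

Set aside protein-free liposomes and give them the identical fucoidan and buffer treatments. I need that pair because fucoidan can push uptake upward. It does so for bare PEG-b-PPS polymersomes in serum-free mouse RAW 264.7 cells, though I must check whether trout cells and liposomes follow suit.

Should my bare signal rise, falling coated uptake would support a coating-dependent pathway, while level or rising coated uptake would not rule receptors out. I'll split the batch before adding transferrin and read the bare pair first.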